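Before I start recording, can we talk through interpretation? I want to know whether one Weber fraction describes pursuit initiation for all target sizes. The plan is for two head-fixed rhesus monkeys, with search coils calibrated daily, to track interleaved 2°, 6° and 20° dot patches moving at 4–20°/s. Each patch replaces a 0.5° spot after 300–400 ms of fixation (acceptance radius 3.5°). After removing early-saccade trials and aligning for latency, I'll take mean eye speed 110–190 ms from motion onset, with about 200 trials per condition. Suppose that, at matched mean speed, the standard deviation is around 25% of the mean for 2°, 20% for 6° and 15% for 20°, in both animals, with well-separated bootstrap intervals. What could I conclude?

Let's start with what else could make the small patch noisier. Our fixation window is wider than that patch, so starting gaze could vary its retinal position and therefore its drive. How much would we need? Independent variances add, so getting from 15% to 25% takes an extra 20% of trial-to-trial variation, and getting to 20% for the 6° patch takes about 13%. That would probably require gaze scattered over degrees. But the window only sets what we accept, and trained monkeys looking at a 0.5° spot usually stay within roughly half a degree. Both patches would then nearly always cover the fovea, so this is unlikely to explain the ordering. Our coil records will show the actual scatter.

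Could a fixed noise floor do it, given that small patches drive weaker pursuit? It could if we compared unequal responses, but at matched mean eye speed it contributes equally to each size. Interleaving likewise shares any calibration drift.

So we could conclude that one Weber fraction does not describe all three sizes. In these two animals, over this interval and speed range, pursuit initiation becomes proportionally more precise as patches grow. Pooling over more motion signals would fit, although we wouldn't have located the improvement in sensory rather than motor processing.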